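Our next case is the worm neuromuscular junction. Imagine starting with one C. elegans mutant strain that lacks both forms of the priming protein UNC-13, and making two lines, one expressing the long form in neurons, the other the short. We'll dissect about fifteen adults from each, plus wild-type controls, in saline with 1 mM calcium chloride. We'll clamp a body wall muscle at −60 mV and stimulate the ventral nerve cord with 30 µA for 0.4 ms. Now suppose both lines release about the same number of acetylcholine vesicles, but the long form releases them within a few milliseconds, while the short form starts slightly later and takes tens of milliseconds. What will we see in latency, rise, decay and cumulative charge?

Let's treat the muscle current as a sum of small inward currents, one per vesicle. Release timing sets its shape, while vesicle number times charge per vesicle sets its area. We then need to ask whether the preparation distorts either relationship.

First, the stimulus produces an electrical artefact as well as exciting the cord. Our pulse lasts only 0.4 ms, so with a good clamp it might obscure the earliest onset, but it cannot hide a difference of tens of milliseconds.

Second, cord stimulation can recruit GABA neurons, and the chloride in our solutions determines whether their currents show at −60 mV. With chloride reversal near the holding potential, they contribute little. Even with a high-chloride pipette, the response to conventional ventral cord stimulation is predominantly cholinergic, so this is unlikely to overturn the comparison.

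Third, acetylcholine desensitises its receptors as well as opening them, which could make late vesicles count for less. For a large loss, those vesicles would have to keep hitting receptors that were already exposed. Here one stimulus in 1 mM calcium releases vesicles across many sites, and acetylcholinesterase clears transmitter quickly. We can reasonably expect their charges to add approximately linearly.

So the long-form line should give a short latency, a steep rise to a large peak and a fast decay. The short-form line should give a slightly longer latency, a slower rise to a smaller peak and a decay lasting tens of milliseconds. Cumulative charge will climb early for the long form and gradually for the short form, reaching about the same plateau if we integrate through the whole tail. Wild type should show a fast onset with both fast and slow components.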